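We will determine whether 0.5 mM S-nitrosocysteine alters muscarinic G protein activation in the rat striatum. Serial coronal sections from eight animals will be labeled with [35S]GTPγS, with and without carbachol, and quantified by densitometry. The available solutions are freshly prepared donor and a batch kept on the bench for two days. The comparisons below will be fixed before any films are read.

Decayed S-nitrosocysteine can remain active: two days in light and air can make it nearly abolish stimulated binding, whereas fresh donor enhances muscarinic responses. Since this evidence is only qualitative, we will test our bench stock as a separate treatment against untreated and pH-matched vehicle sections across several receptors, including adenosine A1. Broad suppression will disqualify it as a control. Each response, minus its own basal binding, will be expressed relative to the untreated response. Claiming specificity will require reversal by 1 mM dithiothreitol during labeling and replication with fresh S-nitrosoglutathione.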